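Chelating calcium is meant to test whether bacterial spores need it as a signal to germinate. However, it also strips out trace calcium, which probably serves separately as a cofactor. Germination stops, and the signal looks indispensable when it isn't.

Knocking down the trafficking protein Sec22b is meant to test one supply route in immune cells. It can also deplete endosomes that help display antigens, possibly by misdirecting their contents. Each treatment reaches beyond its target, which then seems more important than the evidence warrants.

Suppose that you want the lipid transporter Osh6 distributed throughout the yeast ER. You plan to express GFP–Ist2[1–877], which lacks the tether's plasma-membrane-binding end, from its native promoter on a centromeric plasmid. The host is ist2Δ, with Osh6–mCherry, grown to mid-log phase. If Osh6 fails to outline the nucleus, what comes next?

Like those treatments, this deletion may remove more than was intended. Tethering is the target, and keeping Ist2 in working order is the counterpart of the cofactor or the endosomes. Any transport defect could be overattributed to lost tethering.

Truncated Ist2 can mislocalize and form apparent aggregates, probably because its disordered tail needs two anchors. A substitute plasma membrane anchor rescues it but, much like adding calcium back, restores what you wanted removed. Experience varies between labs, so begin by checking.

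1. Image several transformants against full-length Ist2 and an ER marker.
2. If weak signal or stray puncta recur, redesign. Don't rely on dimmer colonies.
3. Pilot residues 704–761, the Osh6-binding region, on a dependable ER protein. This is untested, so try spacers of both 23 and 40 residues.
4. Look for a nuclear ring, and compare Osh6 recruitment with a binding-site mutant.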